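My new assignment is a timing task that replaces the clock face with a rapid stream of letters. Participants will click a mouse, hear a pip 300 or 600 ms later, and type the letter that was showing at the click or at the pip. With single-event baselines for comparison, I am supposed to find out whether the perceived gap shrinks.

Averaging won't be enough, since occasionally typing the other event's letter also narrows the gap. In online clock tasks, a model of such errors best describes about a fifth of adults and can win when data are pooled. For letter streams, that is a reason to check. I'll convert letters to times, keep the outliers, and look for a second cluster tracking the other event. I'll compare no-shift, wrong-event and causal-inference fits by AIC person by person, then give the result with the wrong-event group left in and taken out.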